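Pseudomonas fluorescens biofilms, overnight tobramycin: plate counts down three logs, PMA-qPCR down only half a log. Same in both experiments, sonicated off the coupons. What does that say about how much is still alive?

Your best estimate is that about 0.1% can still grow under your plating conditions. The PMA result says roughly 30% of the DNA signal remains protected from the dye, which is weak evidence of life. Tobramycin acts on ribosomes, and killed cells can keep excluding PMA long afterwards, so a reproducible gap like yours is expected.

Biofilm matrix and clumps may widen the gap by shielding dead cells and extracellular DNA. Some injured or dormant survivors may also fail to form colonies, but these data cannot demonstrate that. I would report a three-log reduction in culturable cells and a half-log reduction in PMA-qPCR signal.

The quickest check is to heat-kill some sonicated biofilm and run it with and without PMA. A shift of about seven cycles or more means the dye works in your matrix. If it is much smaller, disperse and dilute the sample further, or use a longer amplicon.

To look for missed survivors, wash away the tobramycin, plate on R2A and incubate at 25 to 28 °C for up to five days, with a broth MPN series alongside. Substantially higher recovery would mean your original plates undercounted, while similar counts would support the three-log kill. If your real concern is whether the biofilm comes back, move a rinsed, treated coupon into drug-free medium and follow regrowth.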